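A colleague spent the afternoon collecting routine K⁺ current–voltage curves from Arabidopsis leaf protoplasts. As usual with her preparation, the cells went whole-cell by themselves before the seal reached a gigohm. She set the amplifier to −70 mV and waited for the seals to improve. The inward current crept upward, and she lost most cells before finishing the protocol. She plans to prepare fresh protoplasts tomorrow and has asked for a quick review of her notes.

Change the holding voltage before blaming the batch. In leaf protoplasts that break in without a gigaseal, waiting at −70 mV often brings exactly this mounting inward current and cell loss. Tomorrow she should approach with the command at 0 mV and stay there until the current subsides and levels off, usually within ten minutes. She should also spend 20–30 seconds there between sweeps. Open K⁺ channels are an acceptable price, and short negative steps are tolerated. The support comes from a single laboratory using protamine-coated pipettes, so she should note whether her cells last longer.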